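Glance at the blot and you'd say the engineering had failed. A plant immune receptor is given a new recognition domain, yet its old target still comes down with it. But that target triggers no response, and comes down even with the domain deleted. The rest of the receptor supports the association.

Now take a protein that recognises a methyl group on DNA. Remove the methyl, by changing thymine to uracil, and binding may barely weaken, probably because the complex rearranges and recovers the energy elsewhere. You'd dismiss a group that matters. Both measurements tell you that something happened, while hiding how.

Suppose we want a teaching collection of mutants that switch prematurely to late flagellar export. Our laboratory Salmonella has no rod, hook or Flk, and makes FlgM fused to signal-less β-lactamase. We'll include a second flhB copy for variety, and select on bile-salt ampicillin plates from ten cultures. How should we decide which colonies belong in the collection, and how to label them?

Masking the common flhB mutants is our version of swapping the domain or removing the methyl. Resistance is the binding that persists, and any entrance to the periplasm will provide it. Label every colony "switch regulator" and you'll overcount badly. There is one difference, though. Each colony can have found its own solution, so a single control won't do. You must test them individually.

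No analogy could name the genes, so let me tell you. About half can be secY mutants, called prl, which pass the unchanged reporter through Sec. The really flagellar ones can have partly faulty pores, from changes in fliQ, fliP or fliR. These let FliK throw the switch with nothing to measure, probably by slowing its passage.

So delete fliP in each isolate. If it stays resistant, leave it out and examine secY. In the rest, delete fliK and, separately, restore flk. Where each change stops export, sequence the three pore genes before writing the label.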